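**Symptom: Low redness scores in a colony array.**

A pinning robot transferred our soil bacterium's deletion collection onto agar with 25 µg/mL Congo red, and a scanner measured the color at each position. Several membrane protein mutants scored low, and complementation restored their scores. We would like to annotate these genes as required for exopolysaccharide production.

**Action:** Hold the annotations. Congo red can inhibit envelope mutants, leaving less material for the scanner to see, and complementation also restores dye tolerance. Plate dilutions of each hit and its parent with and without dye. Divide viable counts with dye by counts without; a ratio below the parent's indicates sensitivity. Then stain separately with calcofluor white and trypan blue, including an exopolysaccharide-negative control. Annotate reduced production only when several stains are weak despite comparable growth. Poor survival with normal alternative stains indicates dye sensitivity without a detectable production defect.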